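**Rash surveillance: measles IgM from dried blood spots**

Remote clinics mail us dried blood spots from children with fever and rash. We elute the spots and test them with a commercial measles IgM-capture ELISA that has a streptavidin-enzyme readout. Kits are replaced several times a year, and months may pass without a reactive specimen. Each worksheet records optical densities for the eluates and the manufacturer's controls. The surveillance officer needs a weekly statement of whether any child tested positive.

Run an independently confirmed measles IgM-positive serum with every batch, and sign off negatives only when it reads positive. Supplied positive and cutoff controls may be biotinylated IgM, which needs only the coated well and enzyme reagent to give a signal. Failed antigen or detection antibody could then hide an outbreak behind acceptable worksheets.

1. **Keep aliquots of a weak, reliably positive serum and a negative serum, and include both each time.** The positive depends on every reagent that a child's specimen needs, and its small margin exposes losses that a strong serum would conceal. If it fails, the batch is void regardless of the kit controls. Liquid serum does not check elution, which needs its own validation.

2. **Record what the supplied controls are made of.** When this is undisclosed, assay them both normally and with antigen and detection antibody left out. Retained signal means that they cannot monitor those reagents. The flaw was demonstrated in a kit for another virus, and its extent among measles kits is unknown.

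3. **Challenge incoming kits and lots with 8 to 10 characterised sera.** Cover negative, weak and strong reactions, ideally in parallel with working stock, so that faults surface before scarce spots are consumed. Twofold endpoint titrations show finer differences. Measuring sensitivity requires a larger collection.

4. **Graph the weak serum's optical density and cutoff ratio against batch and lot.** Limits at the mean plus or minus three standard deviations of repeated sound runs help reveal drift during quiet months.

5. **Report batches lacking proof of a complete reaction as pending.** Retest beside known positives, use a second validated assay or forward the cards to the reference laboratory. Give no positivity rate, since a broken assay returns zero however many children have measles.

6. **Investigate failures by exchanging reagents with a good lot, one per test.** The exchange that restores the serum's signal locates the defect. These runs are for troubleshooting only. Alert the manufacturer, retest affected cards and revalidate whenever a component changes.

These precautions cannot detect cross-reactions or rescue a spot collected before IgM has risen.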